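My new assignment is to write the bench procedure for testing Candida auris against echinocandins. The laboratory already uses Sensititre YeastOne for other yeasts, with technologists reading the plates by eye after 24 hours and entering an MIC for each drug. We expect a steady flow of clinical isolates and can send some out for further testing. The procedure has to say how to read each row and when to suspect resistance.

Any caspofungin row that is pink from end to end should be read at about 50% growth reduction, with color set aside. I'll make that the central instruction. Our usual rule would put such a row off-scale, yet susceptible C. auris can keep converting the dye while inhibited. Technologists going by color would have no way to tell these isolates from FKS1 mutants.

I'll lay out the sequence this way.

1. Look for a purple or blue caspofungin well. If there is one, the first gives the MIC, regardless of pink at higher concentrations.

2. If there is none, inspect the well bottoms in a magnifying mirror. Choose the lowest concentration with roughly half the growth of the drug-free control, and document the endpoint. Reserve off-scale results for rows that lack this decrease.

3. Score micafungin, anidulafungin and fluconazole by color, since judging their growth produces more falsely susceptible results.

4. Request FKS1 sequencing or confirmatory testing whenever micafungin or anidulafungin exceeds 0.25 mg/L. Caspofungin by itself never decides resistance, and the tentative CDC breakpoint of 4 mg/L for the other two leaves many mutants undetected.

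I could simplify things by having every caspofungin row read by growth. That also removes most false resistance, but it misses slightly more true resistance and matches reference MIC values less closely. I prefer the narrower exception, which stays nearer the manufacturer's directions.

Our own validation should settle that choice, as either version is subjective and off-label. I'll need sequenced wild types and mutants, all-pink examples among them, two blinded readers recording both endpoints, and reference microdilution from each same suspension. I'll weigh false resistance against false susceptibility, using genotype as well because microdilution misses some mutants.

Finally, I'll restrict the procedure to C. auris and call 0.25 mg/L a screening threshold. The evidence is from a single laboratory, covers no mutants outside clade I, and says nothing about patient outcomes.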